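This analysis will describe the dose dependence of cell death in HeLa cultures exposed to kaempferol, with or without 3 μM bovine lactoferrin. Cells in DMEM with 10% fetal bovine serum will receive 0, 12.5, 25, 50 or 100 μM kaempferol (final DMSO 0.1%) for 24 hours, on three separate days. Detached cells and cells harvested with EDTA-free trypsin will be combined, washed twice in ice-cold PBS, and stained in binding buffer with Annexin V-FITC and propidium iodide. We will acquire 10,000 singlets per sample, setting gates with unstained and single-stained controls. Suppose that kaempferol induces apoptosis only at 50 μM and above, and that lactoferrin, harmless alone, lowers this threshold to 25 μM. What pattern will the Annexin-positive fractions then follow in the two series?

An Annexin-positive fraction tracks death provided that nothing else exposes phosphatidylserine, masks it or adds green signal. DMSO can injure cells, but HeLa generally tolerates 0.1% for 24 hours, with toxicity usually requiring several times more. Because its concentration is constant, including at zero kaempferol, it cannot create a dose threshold.

Kaempferol itself can fluoresce in cells. However, it absorbs mainly near 370 nm, is poorly excited at 488 nm, and is partly removed during harvesting and washing. It would need to approach the bright Annexin signal to misclassify many cells, so a small shift of the negative population is more plausible. Unstained cells given 100 μM kaempferol, with and without lactoferrin, would reveal any shift.

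Cationic lactoferrin could bind anionic membranes and compete with Annexin, but little should survive trypsin and two washes to oppose its tight, calcium-dependent binding. The remaining handling preserves the signal, since omitting EDTA avoids calcium chelation and pooling detached cells retains the dead ones.

The fractions should therefore follow the supposed thresholds. With kaempferol alone, they will remain at baseline, roughly 5–10%, at 0, 12.5 and 25 μM, then rise at 50 μM and probably further at 100 μM. With lactoferrin, they will remain at baseline at 0 and 12.5 μM and rise from 25 μM. The clearest separation should be at 25 μM, with possible convergence at the highest dose. Totals should include both propidium-negative and propidium-positive Annexin-stained cells.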